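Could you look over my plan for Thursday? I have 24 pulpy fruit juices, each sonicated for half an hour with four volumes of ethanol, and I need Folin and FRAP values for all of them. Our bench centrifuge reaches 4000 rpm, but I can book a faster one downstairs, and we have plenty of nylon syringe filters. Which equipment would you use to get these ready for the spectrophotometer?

Use the filters, but only after the colour has developed. Resuspend each extract, react a cloudy aliquot, filter through 0.22 μm nylon and read straight away. Keep reaction times equal, and handle standards and blanks identically.

Clearing beforehand can discard reactive material with the pulp despite sonication, lowering Folin values by perhaps a fifth to a third. The faster centrifuge would discard it too. Evidence across different juices is limited, so run a few of your extracts in both orders, and clear first only if the difference is negligible.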